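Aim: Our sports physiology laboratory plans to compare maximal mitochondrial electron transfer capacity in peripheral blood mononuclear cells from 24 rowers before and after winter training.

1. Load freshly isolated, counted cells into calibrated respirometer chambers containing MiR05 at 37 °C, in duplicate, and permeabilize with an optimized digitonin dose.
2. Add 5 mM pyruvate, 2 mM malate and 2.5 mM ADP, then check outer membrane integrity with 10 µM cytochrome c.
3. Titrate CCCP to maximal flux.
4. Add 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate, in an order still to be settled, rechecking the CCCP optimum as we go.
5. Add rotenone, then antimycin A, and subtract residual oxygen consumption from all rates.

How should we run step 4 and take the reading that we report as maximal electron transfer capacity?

Pyruvate and malate feed electrons mainly through complex I, so the plateau in step 3 will probably fall short of the maximum. Succinate adds complex II, and I expect it to give the largest rise in step 4. Poor substrate access and unnoticed outer membrane damage worry me little, since digitonin is optimized and cytochrome c is tested. Excess CCCP can depress flux, but small titration steps and the planned rechecks should limit that.

It is tempting to add all three substrates in any order and read the final plateau. That works only if each addition raises respiration or leaves it alone, and I see nothing establishing this for these cells. I am comfortable with glutamate, which supports NADH supply and helps remove oxaloacetate, an inhibitor of complex II. That is a good reason to put it before succinate.

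I am less comfortable with 0.5 mM octanoylcarnitine. Unlike the digitonin and CCCP doses, its concentration has apparently not been tuned to this preparation. It is an amphiphile, and its oxidation can tie up free coenzyme A that pyruvate and oxoglutarate dehydrogenases need. The albumin in MiR05 may soften membrane effects, but cannot be relied on to prevent that competition. Meanwhile, I expect fatty acid oxidation to add little in mononuclear cells already supplied through complexes I and II. Its net effect could therefore be negative.

I cannot say that inhibition will occur, but if octanoylcarnitine goes in before succinate, the succinate rise would hide it. Duplicates would agree, and subtracting residual oxygen consumption would not correct it. Nor would it necessarily cancel between visits, since training may change how the cells handle fatty acids.

I would therefore add glutamate, then succinate, recheck the CCCP optimum and record a stable plateau. Only then would I add octanoylcarnitine, recheck CCCP and record a second plateau before rotenone. I am fairly confident that the soundest maximum for these substrates is the higher of those two plateaus, corrected for residual consumption, with the same rule applied at both visits and both readings retained.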